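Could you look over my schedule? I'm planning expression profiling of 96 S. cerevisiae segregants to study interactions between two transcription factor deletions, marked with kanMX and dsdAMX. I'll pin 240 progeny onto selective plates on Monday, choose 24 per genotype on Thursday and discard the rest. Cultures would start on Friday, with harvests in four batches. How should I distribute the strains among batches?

Put six of each genotype in each batch, but notice that the whole allocation hangs on a single growth-based label. If labels are wrong, a design is balanced only on paper, and discarding the spares removes your means of repairing it.

In your case, D-serine miscalls would put strains in the wrong quarter of the design. Left uncorrected, random miscalls would weaken the estimated interactions. Your expression data may expose them, but only after you have paid for uneven groups.

Plate calls for dsdAMX can be wrong much more frequently than kanMX calls. The reason is unknown, and with so little evidence you need to measure your own rate. Correct parental controls and a 1:1 ratio aren't enough.

Keep the spares and insert a few days for colony PCR before allocating batches. Test the dsdAMX locus in every stock you intend to profile, resistant or sensitive, with primers that distinguish cassette from native gene by product size. Spot-check kanMX in about 30. Replace unresolved strains with verified spares, and then randomize within genotype. When the profiles arrive, confirm that each deleted gene shows only background signal.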